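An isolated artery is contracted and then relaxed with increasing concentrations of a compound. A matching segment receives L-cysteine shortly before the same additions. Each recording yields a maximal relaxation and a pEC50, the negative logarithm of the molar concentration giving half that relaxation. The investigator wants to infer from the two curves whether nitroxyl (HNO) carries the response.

Suppose the active mediator is proportional to dose, and cysteine leaves a fraction f of it. Matching the control response then takes 1/f times the dose. With ΔpEC50 defined as control minus cysteine, the fold shift is 10^ΔpEC50 = 1/f. If mediator supply is capped, the maximum may fall instead, so either change counts as inhibition.

Now f can approach one for two reasons: the compound yields no accessible HNO, or scavenging is ineffective. The latter can happen in chelator-free Krebs, even minutes after adding millimolar cysteine, and EDTA restores inhibition. Copper-driven conversion to nitric oxide is the likely but unproven cause. The evidence covers one donor in rat mesenteric arteries.

Separating these possibilities requires a chelator and a known HNO source. Include about 26 µM EDTA throughout, and test the compound and Angeli's salt with and without 3 mM cysteine, given five minutes ahead. Do so in every group, because f can differ between healthy and diseased vessels.

Overlap argues against extracellular HNO only when Angeli's salt is inhibited. Inhibition of both supports HNO but cannot prove it, since cysteine also reacts with other substances.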